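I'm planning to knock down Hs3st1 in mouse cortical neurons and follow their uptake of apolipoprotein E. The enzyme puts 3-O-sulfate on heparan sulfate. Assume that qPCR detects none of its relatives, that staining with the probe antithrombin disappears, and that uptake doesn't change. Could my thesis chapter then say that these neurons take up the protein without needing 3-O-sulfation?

That would go beyond your evidence. In human HCT-116 cells, HS3ST1 knockout erases antithrombin staining, yet most measured 3-O-sulfated heparan sulfate survives, although qPCR detects no related enzyme. The amount left in neurons isn't established, but if they behave similarly, you would be dismissing a modification that is still there.

To see what remains, quantify several 3-O-sulfated structures by liquid chromatography-tandem mass spectrometry against isotope-labeled standards, comparing control neurons, knockdown neurons and a medium-only blank. Without those data, write that reducing Hs3st1 did not change uptake.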